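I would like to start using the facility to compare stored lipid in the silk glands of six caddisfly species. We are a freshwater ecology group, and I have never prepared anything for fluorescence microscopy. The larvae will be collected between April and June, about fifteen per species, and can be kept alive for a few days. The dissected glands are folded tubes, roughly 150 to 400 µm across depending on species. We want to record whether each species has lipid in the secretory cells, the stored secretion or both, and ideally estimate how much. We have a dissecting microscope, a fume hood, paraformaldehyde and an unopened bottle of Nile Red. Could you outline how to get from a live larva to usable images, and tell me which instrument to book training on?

Book training on a point-scanning confocal, which can separate the cell layer from the secretion optically. Practise on spare larvae first.

1. Chill larvae on ice, decapitate and dissect in cold PBS. Standardise holding time, since starvation depletes lipid.
2. Fix in 4% paraformaldehyde in PBS for two hours in the hood, then wash three times. Avoid alcohols and detergents, which extract lipid.
3. Dissolve Nile Red at 1 mg/ml in DMSO. Dilute 1:1,000 in PBS, add 1 µg/ml DAPI for nuclei, and stain for an hour in darkness.
4. Rinse, mount in PBS with a 0.5 mm spacer, and image that day at 20x.
5. For storage lipid, excite at 488 nm and collect around 520 to 580 nm, keeping settings constant.
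6. Measure droplet area fraction in Fiji, separately for cells and lumen, at matched gland regions and depths. Each larva is one replicate.

Silk can autofluoresce, and Nile Red also binds hydrophobic proteins, so a glowing lumen does not prove lipid. Include unstained glands and glands extracted with 2:1 chloroform:methanol before staining for every species.

Score a faint or dark lumen in intact glands as unknown, since the wall may exclude dye in some species even when its cells stain. Puncture or section and restain, alongside a positive species. Record no detectable storage lipid only if exposed secretion stays negative, also with a second dye such as LipidTox, and transmitted light shows no comparable droplets.

Expect clear images only 50 to 100 µm deep. Keep each larva's second fixed gland for 10 µm cryosections, which are better for thick glands and need only a widefield microscope.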